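When do more replicates fail to improve an answer? Some eggplant genotypes give only shapeless callus when their anthers are cultured on standard medium, so plating more is unlikely to help. On a dilute medium with different hormones, they form embryos. Nobody knows which ingredient is responsible.

Likewise, injecting more medaka fish eggs in the cytoplasm would only confirm a tie between two protein-producing plasmids. Injected into yolk, one far outperforms the other, possibly because its promoter is especially active nearby. Both comparisons describe the chosen condition as much as the candidates.

Exercise

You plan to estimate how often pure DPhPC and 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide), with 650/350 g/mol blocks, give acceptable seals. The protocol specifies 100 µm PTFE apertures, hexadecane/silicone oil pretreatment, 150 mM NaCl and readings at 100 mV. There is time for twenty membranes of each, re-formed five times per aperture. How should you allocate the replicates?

Solution

Every replicate inherits the same preparation, although the materials differ. Repetition reduces scatter, but preserves any disadvantage that the preparation imposes on one material. The compositions correspond to the genotypes or plasmids, and the oil to the medium or injection site. You risk a precise underestimate of the hybrid's success rate, especially as re-forming a membrane leaves the same oil in place.

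Specifically, this hybrid is reported to leak with hexadecane/silicone oil and to seal with hexadecane alone. DPhPC manages with either. The size and cause of the leak are unreported, so you cannot correct for it afterwards.

Change the pretreatment before allocating anything. Use silicone-free chambers and films, and give both groups a drop of 4% v/v hexadecane in pentane, dried for two minutes. Spread the membranes over as many independently prepared apertures as time allows, alternating compositions. Count a seal as acceptable when its leak is below about 0.1 nS and its capacitance excludes an oil plug.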